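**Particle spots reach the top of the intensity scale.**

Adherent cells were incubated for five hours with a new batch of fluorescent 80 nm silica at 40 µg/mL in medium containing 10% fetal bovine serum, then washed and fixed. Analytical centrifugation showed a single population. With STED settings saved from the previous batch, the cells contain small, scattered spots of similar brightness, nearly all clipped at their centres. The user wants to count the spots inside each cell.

Most people would first turn down the excitation, and that is the right fix here.

It fails when cells have received silica without serum. Even a suspension that centrifuges as single particles can then build micrometre-sized clumps on membranes, so bright that any setting low enough for them hides individual particles. These cells were exposed with serum, and their spots are small and similarly bright. One lower setting should suit them all, so keep the samples.

Reduce excitation on a spare field until the brightest spots fall within the detector's linear range, and check that the faintest remain visible. Then image fresh cells from top to bottom, with pixels of about 30 nm and planes 130 nm apart. Run deconvolution, Otsu thresholding and watershed splitting as normal, retaining only objects fully enclosed by the filled membrane outline.

Use the same settings for all cells being compared. Give the result as objects per cell after exposure with serum, since an occasional spot may hold more than one particle.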